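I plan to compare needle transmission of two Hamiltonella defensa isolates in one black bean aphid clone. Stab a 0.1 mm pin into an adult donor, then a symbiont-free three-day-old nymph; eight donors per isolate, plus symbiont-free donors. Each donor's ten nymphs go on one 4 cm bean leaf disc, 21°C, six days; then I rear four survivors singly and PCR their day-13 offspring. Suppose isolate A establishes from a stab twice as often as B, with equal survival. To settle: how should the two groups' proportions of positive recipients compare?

Let's follow the bacteria from the pin to the PCR. A recipient scores positive when the inoculum establishes, multiplies and reaches her embryos. With equal survival and four survivors taken per donor, we have up to 32 recipients per isolate, each giving a reading of that process.

We should consider whether the shared disc offers a second way in. If infected nymphs passed Hamiltonella to neighbours whose stabs had failed, we would overestimate needle transmission and could narrow the gap. Suppose, for illustration, that the true rates are 60% and 30%. If a fifth of the failures in each group were infected through the leaf, we would see 68% and 44%, a ratio of about 1.5. So we need a fairly efficient route to change the picture.

Here that route would require bacteria from a tiny, recent inoculum to multiply, leave the aphid in saliva or honeydew, persist, be swallowed and cross another aphid's gut, all within six days. Plant-mediated transfer is possible, but Hamiltonella lives mainly in the haemolymph and host cells, and these nymphs spend much of that window with low titres. We should expect few such events, if any. Each disc also holds only one donor's recipients, so the isolates cannot mix there.

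We might also ask whether screening offspring misses infections, since the earliest young can be born uninfected. By day 13 at 21°C, though, the symbiont has had nearly two weeks to multiply and colonise developing embryos, and maternal transmission is normally very efficient once it is established. Nothing here suggests that one isolate would lag enough to matter.

We should therefore expect the proportion of positive recipients to be about twice as high for A as for B, for example roughly 19 versus 10 out of 32, with sampling scatter around that ratio. The symbiont-free donor group should be negative.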